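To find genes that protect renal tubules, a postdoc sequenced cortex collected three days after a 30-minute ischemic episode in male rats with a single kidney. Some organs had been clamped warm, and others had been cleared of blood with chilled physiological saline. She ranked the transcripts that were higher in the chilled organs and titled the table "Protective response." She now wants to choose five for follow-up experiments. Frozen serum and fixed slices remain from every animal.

The standard shortcut is to treat the cold group as the healthier one, but here that may reverse the biology. Warm clamping for this long is mild, and recovery is under way by day 3. Cold saline can produce greater damage that persists through day 5. Her top transcripts could therefore reflect necrosis, inflammation or delayed repair.

Before choosing any genes, she should measure creatinine and urea in the stored serum and have the slices scored blind for tubular necrosis. This check is essential because the supporting evidence is narrow and not every laboratory sees the effect. If the saline kidneys are worse, she should rename the contrast as flush-associated injury and stop reading higher expression as protection.

To study useful cooling, she needs new animals. She should cross saline and a preservation solution such as histidine-tryptophan-ketoglutarate with 4 and 15 °C, alongside sham, clamp-only and repair-without-flush controls, with equal ischemia in all ischemic groups. Expect saline to be similarly harmful at both temperatures and the preservation solution to be gentler, particularly at 4 °C. She should select candidates only from contrasts where reduced injury has been confirmed.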